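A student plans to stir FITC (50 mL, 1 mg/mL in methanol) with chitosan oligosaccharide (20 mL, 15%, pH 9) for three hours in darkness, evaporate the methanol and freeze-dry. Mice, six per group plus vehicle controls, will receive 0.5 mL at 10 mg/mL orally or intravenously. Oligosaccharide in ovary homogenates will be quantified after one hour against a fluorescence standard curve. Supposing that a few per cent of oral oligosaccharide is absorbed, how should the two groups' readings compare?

The assay counts fluorescein, whatever it is attached to, and this preparation has no purification step. Evaporation and freeze-drying remove solvent, leaving all unreacted FITC and its fluorescent breakdown products in the powder. With 50 mg of FITC and 3 g of oligosaccharide, each 5 mg dose contains roughly 80 μg of dye in some form.

Amino groups outnumber FITC by roughly a hundred to one, so much of the dye should couple. However, three hours in alkaline aqueous methanol does not guarantee completion, since side reactions compete and some oligosaccharide may precipitate. The question is how much unconjugated dye it would take to matter.

Small fluorescein compounds are generally absorbed much better than a few per cent. As a rough illustration, suppose 10% of the dye is free and half of that is absorbed. It delivers 5% of the total label, whereas 3% absorption of the conjugate delivers 2.7%. Even 5% free dye would nearly double the absorbed label, and that much is quite plausible. The same impurity is only a minor part of the intravenous dose, so the error does not cancel. Vehicle controls and the standard curve cannot distinguish the two forms.

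Timing adds uncertainty, because at one hour much of the intravenous material may have cleared while oral absorption continues. This would also tend to narrow the gap.

The oral reading will probably be lower than the intravenous one, but considerably higher than the few per cent of it that oligosaccharide absorption suggests, with much of the signal potentially coming from free dye. The exact ratio cannot be predicted without measuring that fraction. Before dosing, the student should purify the conjugate by repeated ethanol precipitation or suitable gel filtration and confirm dye removal chromatographically. A free-dye control and separation of the ovary extracts would then show whether the signal represents oligosaccharide.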